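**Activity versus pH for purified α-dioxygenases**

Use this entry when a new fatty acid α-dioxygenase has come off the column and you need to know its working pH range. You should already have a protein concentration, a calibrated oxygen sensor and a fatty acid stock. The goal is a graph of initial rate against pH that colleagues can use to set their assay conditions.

1. Leave universal mixtures on the shelf initially. Phosphate, PIPES, HEPES and MOPS may inhibit these enzymes, and an inhibitor present throughout can both lower and reshape the curve.

2. Make up acetate (pH 4–6), Tris–HCl (7–9) and glycine–NaOH (9–10) individually, for use at 0.1 M. Titrate at assay temperature, because pH shifts with temperature.

3. Take your baseline in pH 7 Tris at 25 °C with 2 mM myristic acid. Include 1% (v/v) Triton X-100, which boosts measured activity.

4. Work through the range, assaying pH 9 in both Tris and glycine. Only matched pH separates buffer effects from pH effects.

5. Measure pH before and after runs, since acetate at 6 and Tris at 7 have little capacity.

6. Vet other buffers by dosing them into the baseline assay at unchanged pH and ionic strength. Reject those causing a dose-dependent drop beyond scatter.

7. Graph buffers separately and recheck sharp peaks in another buffer, because merging hides artefacts.

8. Repeat for every homologue, as few have been characterized.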